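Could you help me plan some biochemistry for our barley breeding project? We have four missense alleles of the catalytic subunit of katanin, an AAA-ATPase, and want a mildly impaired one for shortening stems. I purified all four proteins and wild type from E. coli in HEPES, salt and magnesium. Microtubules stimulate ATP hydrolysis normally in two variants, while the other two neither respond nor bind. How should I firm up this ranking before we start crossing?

An AAA-ATPase variant's measured behaviour can depend on which nucleotide was present during purification. Your buffer had none, and variants tolerate that unequally. The unresponsive pair could be functional, and the normal pair could harbour defects. Briefly adding ATP before the assay cannot be trusted to reset them.

Above all, remake all five proteins in two ways. Divide each harvest before lysis, process half as before, and give the other half 1 mM ADP in every buffer through size exclusion. Change nothing else.

Record yields using Bradford, since ADP absorbs ultraviolet light, and match final ADP across assays. For independent preparations, measure basal rate, rate with saturating microtubules, their ratio, and binding and release at a fixed ATP concentration. Judge each allele against wild type made the same way.

Favour alleles whose mild defect appears under both conditions, and report any disagreement. Evidence for this effect comes from only one enzyme, so pilot it with katanin first. Neither preparation is necessarily the more natural one, so check your ranking against the plants.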